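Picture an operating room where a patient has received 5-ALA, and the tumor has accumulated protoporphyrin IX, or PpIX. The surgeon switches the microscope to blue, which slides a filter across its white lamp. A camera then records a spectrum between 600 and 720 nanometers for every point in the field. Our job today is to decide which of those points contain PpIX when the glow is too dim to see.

You know that autofluorescence fades toward the red, so you might insist that the background fade too. But filters are imperfect. Some lamp light gets through, reflects from tissue, and adds an upward ramp that calibration does not remove. Either contribution can win. Forbid the ramp, and your fit becomes less certain and probably reads weak PpIX too low.

So write the spectrum as nonnegative amounts of PpIX and its photoproducts, plus b₀ + b₁(λ − 660)/60. Let the data choose both coefficients, including the sign of the slope.

Then ask how well you know the PpIX amplitude, a. The covariance is s²(AᵀA)⁻¹, with s² the residual variance and A the design matrix. Take the 99.99% confidence half-width, h, and paint the pixel with opacity 1 − h/a when a exceeds h. Otherwise, leave it clear. This respects the way blood changes sensitivity from place to place.

Nobody has shown that a line is optimal, so look at blank residuals. You can also test that suspected bias by adding known signals to blanks and refitting.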